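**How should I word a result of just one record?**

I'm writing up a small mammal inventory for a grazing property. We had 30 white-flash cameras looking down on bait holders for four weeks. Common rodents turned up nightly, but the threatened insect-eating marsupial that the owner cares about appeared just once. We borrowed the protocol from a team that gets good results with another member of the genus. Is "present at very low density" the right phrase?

I would write "present, abundance unknown". One record could come from a rare animal or from a common one that seldom walks under cameras. Nightly rodents can't separate those explanations, and even close relatives can respond quite differently to the same setup.

What you need is this species' detection rate with your equipment at a site with an established population. If nobody has one, alternate cameras and box traps at such a site, taking the camera bait away while trapping. For each method, divide independent events by working trap-nights to get p. Use ten-minute gaps to separate camera events.

A similar population should give you about 840 × p events, and the chance of getting any is 1 − (1 − p)^840. Suppose p were one in a thousand. A single record would then be entirely ordinary, and you would get nothing about four times in ten.

Cameras do well for some teams and species and poorly for others, so let that field check decide whether you return with traps.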